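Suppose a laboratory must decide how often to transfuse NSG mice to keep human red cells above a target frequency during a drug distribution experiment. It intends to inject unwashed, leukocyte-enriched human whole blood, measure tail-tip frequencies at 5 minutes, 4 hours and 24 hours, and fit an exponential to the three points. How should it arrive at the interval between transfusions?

The interval is only as reliable as the clearance curve behind it. With this product, red cell frequencies can go up for 2–4 hours after injection, for reasons that remain uncertain. A fit anchored on a temporarily low first point can overstate persistence and space transfusions too far apart.

Since only red cells are needed, use leukoreduced packed cells for both the measurement and the maintenance transfusions. They fall without rebounding. Measure at the intended dose, because halving it can lower early frequencies more than fourfold. Fix a baseline at 5 minutes and add bleeds at 2, 30, 120 and 240 minutes and the next day. Some cells are gone before that baseline, so normalized values describe only relative survival and belong beside the raw frequencies.

If the decline is approximately exponential, the time from baseline to target is half-life × log₂(raw baseline frequency ÷ target frequency). Otherwise, read the crossing time from the raw curve. Schedule the next transfusion before that time, and confirm the level with a bleed just beforehand.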